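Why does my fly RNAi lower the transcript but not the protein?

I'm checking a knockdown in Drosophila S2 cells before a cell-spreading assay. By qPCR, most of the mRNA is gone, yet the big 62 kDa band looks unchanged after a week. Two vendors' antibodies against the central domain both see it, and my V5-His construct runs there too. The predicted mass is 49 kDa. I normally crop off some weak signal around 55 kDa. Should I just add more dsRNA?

Look at the uncropped blot first, because your knockdown may already have worked. Two antibodies against one domain can light up the same unrelated protein, whoever sells them. Matching the construct doesn't settle things either, as a tag can cost more mobility than its size implies. A scarce target could be that weak 55 kDa signal.

Load equal amounts of control and RNAi lysate, resolve the region well and expose long enough to measure the weak bands. Probe with both antibodies and a third against a terminus outside their immunogens. Score each band individually, looking for one that fades with all three.

Also transfect a version with a stop codon before the tag. Run it beside the tagged version and empty vector, and detect with an antibody against the protein. Accept the band that responds to RNAi, shows up with the terminal antibody and runs with this untagged product.

If 55 kDa passes and 62 kDa stays put, the latter is probably nonspecific. If nothing fades, a long-lived protein remains possible, so leave the identity open and try a verified knockout.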